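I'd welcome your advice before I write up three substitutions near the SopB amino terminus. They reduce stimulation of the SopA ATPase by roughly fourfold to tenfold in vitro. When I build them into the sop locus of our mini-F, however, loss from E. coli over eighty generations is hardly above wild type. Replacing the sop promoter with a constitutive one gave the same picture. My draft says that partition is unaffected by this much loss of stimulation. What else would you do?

Hold that sentence until you have separated sopAB from sopC. Both your constructs express the genes beside the centromere, where weak alleles can look normal. Supplied from elsewhere, such alleles can raise loss hundreds of times.

1. Make a mini-F that keeps sopC but lacks sopAB and any killing system.
2. Put each full sopAB operon under a lac promoter on a pSC101 vector. Start with a host lacking Lac repressor, in minimal glycerol medium.
3. Run wild type and empty vector first. Set expression for complete wild-type stabilization, even if that takes well above native levels.
4. Select only for pSC101 and follow the mini-F-bearing fraction F, sampling early. Over n generations, loss is L = 1 − (Fₙ/F₀)^(1/n).
5. Plot L(mutant)/L(wild type) against wild-type stimulation divided by mutant stimulation, marking the empty-vector ceiling.
6. Verify that protein abundance, copy number, DNA binding, SopA binding and self-association match wild type.

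Publish both layouts. Your present data show what natural mini-F tolerates, and the new data will rank the alleles under sensitized conditions without estimating natural loss.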